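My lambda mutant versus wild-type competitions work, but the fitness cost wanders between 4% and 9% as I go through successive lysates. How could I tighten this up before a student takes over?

I'd first stop making each lysate from the previous one, if that's what you're doing, because passage selects compensatory and host-adapted variants in both competitors. Plaque-purify each phage from the earliest stock, sequence its whole genome, and freeze master aliquots at -80°C with 7% DMSO. Check that the two differ only at your mutation, since any other difference could contribute to the cost. If they don't match, pick other plaques or rebuild the mutant from your wild-type master, and resequence. Grow all working lysates directly from those masters, with mutant and wild type side by side.

The next suspect is lysate condition, since age and debris affect viability and adsorption. Clarify and filter both the same way, store them in SM buffer at 4°C, and titer within a day or two of use. Always measure the starting ratio from the actual mixture.

Then standardize the host and timing. Use a fresh culture at a fixed density, say an OD600 of 0.3 to 0.4, in one batch of medium with 10 mM magnesium sulfate and 0.2% maltose. Start at 1:1 and a total multiplicity around 0.01 or lower, and keep temperature, shaking and harvest time constant, stopping before hosts run out. Record total amplification and express the change in log ratio per wild-type doubling, because extra growth otherwise looks like extra cost.

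Counting alone could also explain much of your spread. Scoring 200 plaques at each end gives a standard error of about 0.2 in the change in natural log ratio, or roughly two percentage points per doubling over ten doublings. Scoring 1,000 cuts that to about one, and digital PCR or amplicon sequencing is worthwhile if you need better.

To find which matters, compete three independent lysate pairs in triplicate on each of two days. Differences that follow the lysate implicate preparation, shifts between days implicate the host or handling, and scatter among replicates points to sampling. Include your oldest and newest lysates to check for evolution.

Have the student repeat that experiment alongside you, then include one reference pair in every run. If lysate differences persist, report the mean and interval across independent lysates.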